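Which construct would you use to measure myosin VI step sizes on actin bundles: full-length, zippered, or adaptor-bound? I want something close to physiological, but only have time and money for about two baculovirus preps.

I'd use adaptor-bound full-length myosin VI, and spend the second prep on a zippered dimer as your benchmark and fallback. Full-length protein alone is largely monomeric and autoinhibited, so it rarely runs. Coexpress both constructs with calmodulin, and make the adaptor in E. coli so it doesn't cost you a virus.

A myosin-binding fragment of Dab2 or GIPC suits endocytic transport, while optineurin is better if you care about autophagy or secretion. Preincubate about 100 to 200 nM motor with 1 to 2 µM adaptor, then dilute the motor to around 1 nM just before imaging. Keep adaptor and calmodulin at about 1 µM in the chamber so the complex holds together.

Give both constructs the same labeling tag. Expect roughly 30 to 36 nm forward steps with a tail label, or 60 to 70 nm with one labeled head, with broad distributions. Start at 10 to 20 µM ATP with regeneration and 100 ms frames. Compare fascin bundles with single filaments, and track in two dimensions to catch sideways steps.

Check spot brightness and bleaching, because adaptors can assemble larger motor groups. If runs are too scarce, try an artificially dimerized adaptor, which preserves the native myosin tail. The zippered motor is the better main construct if you chiefly need many steps quickly, though its junction can affect reach, so copy an established design.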